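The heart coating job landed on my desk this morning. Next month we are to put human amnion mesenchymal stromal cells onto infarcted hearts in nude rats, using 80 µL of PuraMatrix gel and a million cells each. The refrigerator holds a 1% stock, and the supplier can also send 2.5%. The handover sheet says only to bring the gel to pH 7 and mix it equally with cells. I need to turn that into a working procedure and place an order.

Two things on that sheet need changing, and the pH instruction matters more. It sounds kind to the cells, but NaOH packs the peptide into aggregates, and more cells die within ten minutes. I cannot sonicate my way out of that either. Viability would return, but I would have a milky material that grips glass and then vanishes from a moving heart inside an hour. Assembly probably has to finish on the heart itself. I am crossing out the adjustment and accepting pH 4–5, which is tolerable for an hour. I will mix afresh for each rat, since longer holding is untested.

Then there is the stock. I need 0.8–1.0% peptide in the finished coat, as less holds poorly and 1.2% costs viability. Equal mixing of our 1% stock gives just 0.5%. Four parts peptide to one part cells, with dry sucrose, would reach 0.8%, but that ratio is untested and supplies less salt and buffer. I will order the 2.5%.

On the day, I will first thin the stock by sonication. The amount required is final volume × target concentration ÷ stock concentration, or roughly 26 µL for 80 µL at 0.8%. Adding 14 µL of 30% sucrose makes 40 µL at about 10% sucrose, still ungelled. The million cells go into another 40 µL of Hanks' balanced salt solution. Only when the surgeon has exposed the heart will I pipette them gently together and drip the mixture across the infarct. It should remain workable for at least twenty minutes.

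Before then, I want dead-cell stains of our own batch at several concentrations, read beside saline at 10 and 60 minutes. I will also hold 20 µL on a vertical slide for five minutes and drop any formulation that slides. The deciding check will be whether labeled cells are still on a beating heart one hour after closing.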